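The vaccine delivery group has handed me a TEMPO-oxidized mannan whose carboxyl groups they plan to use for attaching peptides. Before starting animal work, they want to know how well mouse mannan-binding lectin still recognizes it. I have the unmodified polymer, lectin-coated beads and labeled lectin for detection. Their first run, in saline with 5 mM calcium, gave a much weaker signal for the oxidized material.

I should titrate both polymers at 5, 30 and 100 mM calcium, holding each level through every step. With the human lectin, 5 mM can understate carboxylated mannan's relative binding despite a huge calcium excess, and 30 mM or more can restore part of it. The mouse protein needs its own check. At each level I'll divide the oxidized concentration by the native concentration giving the same unsaturated, blank-corrected signal. I'll report the series, comparing where that ratio levels off, and add about 1.2 mM free calcium for the animal question.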